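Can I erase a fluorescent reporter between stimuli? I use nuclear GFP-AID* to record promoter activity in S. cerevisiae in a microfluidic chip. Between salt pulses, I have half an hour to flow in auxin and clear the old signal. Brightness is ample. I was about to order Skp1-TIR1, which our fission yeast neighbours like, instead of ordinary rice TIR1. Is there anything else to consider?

Try plain TIR1 at moderate expression. Fusing Skp1 ought to help the ligase assemble, and it works for your neighbours, yet it can weaken degradation in S. cerevisiae. Nuclear signal takes roughly twenty minutes to clear with plain TIR1 and two hours with the fusion, which would overrun your interval. The fusion preserves baseline brightness, but you can spare the third or so that plain TIR1 costs. Evidence is limited, so time both in your chip beside a receptor-free reporter strain, and compare their brightness before adding auxin.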